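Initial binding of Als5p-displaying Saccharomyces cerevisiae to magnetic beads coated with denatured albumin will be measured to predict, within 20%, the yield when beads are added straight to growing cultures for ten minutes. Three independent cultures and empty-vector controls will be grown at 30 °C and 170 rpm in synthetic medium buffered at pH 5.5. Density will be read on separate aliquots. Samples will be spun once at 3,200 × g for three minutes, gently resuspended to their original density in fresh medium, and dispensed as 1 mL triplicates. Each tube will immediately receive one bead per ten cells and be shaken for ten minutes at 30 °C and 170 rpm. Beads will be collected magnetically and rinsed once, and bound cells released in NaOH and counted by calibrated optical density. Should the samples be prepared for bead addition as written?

The number I want belongs to cells that meet beads in their growing culture, so any handling matters if it changes how sticky they are during the next ten minutes. Temperature, shaking speed and binding time already match. Empty-vector controls will reveal background sticking, and three independent cultures will show biological variation. Clumps could distort an optical count, but NaOH should disperse them as it releases the cells, and the reading is calibrated. Whatever mixing the density measurement requires happens to separate aliquots.

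That leaves the spin and the fresh medium. Buffering should limit any pH jump, and ten minutes allows little growth or new adhesin display, so the medium worries me only slightly. Yeast also tolerate three minutes at 3,200 × g easily. But does their surface come through unchanged? Als5p responds to mechanical force, which can expose its amyloid-forming segment and promote clustering into patches that bind more strongly. It also makes cells stick to one another. Pelleting presses these adhesive cells together, and even gentle resuspension must then either pull on their bonds or leave them in clumps.

With beads added immediately, I cannot count on either effect fading. Activated cells would attach more readily, and each captured clump would bring extra cells with it. At ten cells per bead, there are plenty available to inflate the yield. I would therefore expect an overestimate, although heavy clumping could instead reduce encounters with beads. The replicates would all share this bias and could agree closely, while the empty-vector cells, lacking Als5p, would give no warning.

I am unsure whether the error would exceed 20%, but it plausibly could, and I gain nothing by risking it. The spin does not even concentrate the cells, and it removes the very medium in which the real binding will occur.

I would omit the spin and resuspension, dispense the 1 mL triplicates straight from each growing culture, and add beads at once. My one precaution would be to transfer slowly with a wide-bore tip.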